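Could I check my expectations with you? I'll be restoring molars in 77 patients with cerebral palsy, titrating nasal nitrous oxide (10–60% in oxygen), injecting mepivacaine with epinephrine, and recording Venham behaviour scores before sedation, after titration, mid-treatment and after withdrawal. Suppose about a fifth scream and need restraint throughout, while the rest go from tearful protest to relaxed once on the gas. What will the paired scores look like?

Your two groups largely fix the pattern, but two things could blur it. Mouth breathing and crying reduce delivery through a nasal hood, which may explain some failures, although it cannot erase the improvement in those who settle. Spasticity or involuntary movement could also be scored as protest, so distinguish postural support from restraint for resistance. That might add a point in some patients, which is too little to hide a change from tears to relaxation.

Expect roughly 15 patients to stay at 4 or 5 throughout, giving paired differences at or near zero. The other 62 or so should fall from about 2 or 3 to 0 or 1 after titration and mostly stay there during treatment, perhaps with brief protest at the injection. Scores after withdrawal will probably remain low, with some rebound, since the gas clears within minutes but the drilling has also ended. Overall, you should see many decreases, a block of ties and few or no increases from baseline. The median will drop to 0 or 1, and a Friedman test with paired comparisons against baseline should show a clear improvement. Report the proportion who never settled too, because the median will hide them.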